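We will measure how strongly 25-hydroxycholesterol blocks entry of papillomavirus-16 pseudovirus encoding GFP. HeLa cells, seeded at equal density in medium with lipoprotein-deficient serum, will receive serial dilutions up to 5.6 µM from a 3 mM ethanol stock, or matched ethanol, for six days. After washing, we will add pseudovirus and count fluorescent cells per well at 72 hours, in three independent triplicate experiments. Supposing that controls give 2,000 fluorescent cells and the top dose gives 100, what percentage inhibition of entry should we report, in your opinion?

The arithmetic is 1 − 100/2,000, or 95% fewer fluorescent cells. Calling that inhibition of entry assumes that treated and control wells offer the virus equal numbers of equally competent cells. Ethanol, at about 0.19% in the top dose, is matched and should cancel. Cell number, however, is matched only at seeding, six days before infection.

In lipoprotein-deficient serum, HeLa cells depend largely on their own cholesterol synthesis. 25-Hydroxycholesterol suppresses that synthesis by blocking SREBP processing and promoting HMG-CoA reductase degradation, and it does so well below 5.6 µM. Six days without either source of cholesterol should slow or arrest growth and probably kill some cells. Washing removes detached cells without restoring the monolayer. As a rough illustration, if controls double five times and treated cells once, the wells differ sixteenfold. That alone could turn 2,000 fluorescent cells into about 125 with entry unchanged, so a plausible growth defect is as large as the whole observed effect.

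Dividing by surviving cell number would only partly correct this. Papillomavirus DNA needs mitosis to reach the nucleus, so living but arrested cells can take up pseudovirus normally and never express GFP. Independent repeats would reproduce both biases.

No percentage inhibition of entry can be reported from these counts. The result is a 95% reduction in GFP-positive cells per well, probably due in large part to cell loss and growth arrest, with any true entry block unresolved. To measure one, shorten pretreatment to roughly 16 hours or less, preferably in complete serum, and check cell number, viability and division in parallel wells at infection and readout. Score the percentage of live cells that are GFP-positive, using only doses that leave proliferation intact, and confirm the affected step with a capsid internalisation or uncoating assay.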